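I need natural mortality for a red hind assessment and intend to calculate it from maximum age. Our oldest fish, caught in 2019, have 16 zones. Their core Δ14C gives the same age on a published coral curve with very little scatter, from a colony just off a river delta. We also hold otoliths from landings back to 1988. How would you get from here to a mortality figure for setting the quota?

Those ages come from matching cores to a falling curve, so a high curve shortens lifespans and inflates mortality. Even a precise coral near a delta can exceed local fish values, and your counts would then be short too.

Before estimating mortality, assay adult otolith edges across your archive and regress Δ14C on their formation midpoints. Calculate (coral − edge Δ14C)/|slope| around your fish's birth years, which gives the years to add. Recheck the counts accordingly. If 16 became 18, mortality inversely proportional to maximum age would fall by about a tenth.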